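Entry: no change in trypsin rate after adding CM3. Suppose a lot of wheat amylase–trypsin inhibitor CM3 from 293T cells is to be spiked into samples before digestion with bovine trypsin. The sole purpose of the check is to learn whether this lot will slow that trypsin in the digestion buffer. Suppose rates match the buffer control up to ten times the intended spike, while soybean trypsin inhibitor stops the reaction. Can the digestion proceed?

Yes. Read the result at face value: this lot does not measurably inhibit your trypsin over the range tested.

A negative result causes trouble when inhibition is supposed to report the condition of a recombinant protein. CM3 from 293T cells inhibits neither commercial trypsin nor α-amylase even when fresh, so those assays cannot rank its batches or storage treatments. Such work calls for a native comparison, a folding check and possibly another enzyme.

Here the question is about trypsin itself. You are testing the actual lot against the actual enzyme in the buffer you will use, and the soybean control shows that inhibition would be detected. The practical answer is the same whether CM3 lacks a partner subunit, is folded incorrectly or prefers an enzyme from another source. An α-glucosidase measurement would have no bearing on it.

Record the lot, enzyme source, buffer and highest concentration tested, along with the replicate rates. Then add the planned spike and digest with your normal amount of trypsin for the normal time.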